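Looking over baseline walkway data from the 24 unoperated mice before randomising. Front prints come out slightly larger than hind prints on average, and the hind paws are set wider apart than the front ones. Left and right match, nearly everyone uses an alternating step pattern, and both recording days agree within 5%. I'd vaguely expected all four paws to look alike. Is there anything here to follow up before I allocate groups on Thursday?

Nothing here needs following up, so go ahead on Thursday. Front and hind paws do different jobs. Mice carry substantial weight on their forelimbs and often walk with their heels raised, so slightly larger front prints are unremarkable, and a wider hind stance is normal. Matching sides, mostly alternating steps and agreement within 5% make this a good baseline.

To allocate and carry on:

1. Average the two days for each mouse, keeping front and hind paws separate.
2. Rank the mice by your primary gait measure, within sex if you have both, and randomise within blocks of similar animals. Spread treatments across cages where possible, and have a colleague hold the code.
3. Keep the mice that favour another step pattern, since healthy animals use several.
4. Save the camera, lighting and detection settings and reuse them throughout, because print area is sensitive to all three.

After surgery, compare groups with each mouse's baseline as a covariate. Keep recording weight and walking speed, since either can shift the prints independently of your treatment.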